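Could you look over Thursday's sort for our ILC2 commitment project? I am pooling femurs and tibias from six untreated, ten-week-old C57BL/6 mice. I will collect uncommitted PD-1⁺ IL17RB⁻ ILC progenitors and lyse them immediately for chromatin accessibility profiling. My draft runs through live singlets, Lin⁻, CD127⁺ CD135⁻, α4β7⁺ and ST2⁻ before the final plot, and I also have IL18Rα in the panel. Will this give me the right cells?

In mouse marrow, α4β7 is high on uncommitted ILC progenitors and drops once IL17RB begins to appear. Requiring it therefore causes trouble when the target is the late ILC2-committed precursor, which must be sought as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ at any α4β7 level. You are collecting PD-1⁺ IL17RB⁻ cells, which have not reached that drop. Your conventional gate is appropriate, so go ahead with the draft.

On Thursday, run fluorescence-minus-one controls first to position the boundaries. Select live, lineage-negative singlets that are CD127⁺ CD135⁻, keep the α4β7⁺ cells, and remove anything expressing ST2. Then sort the PD-1⁺ IL17RB⁻ quadrant. Draw its IL17RB edge carefully, since the neighbouring double-positive cells are early committed precursors and would blur your uncommitted profile.

Your IL18Rα channel offers a convenient identity check, as the progenitors should be positive. If the yield allows, rerun a small portion of the collected cells to confirm purity, and take the rest straight into your chromatin preparation.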